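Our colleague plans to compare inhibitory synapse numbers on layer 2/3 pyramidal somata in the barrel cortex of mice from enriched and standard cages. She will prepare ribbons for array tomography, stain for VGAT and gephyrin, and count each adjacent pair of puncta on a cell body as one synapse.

The counting rule needs changing. Roughly a fifth to a third of these synapses lack detectable gephyrin, so she would discard real ones. She should require GAD, VGAT and synapsin together on two or more consecutive sections, with adjacent GABA-A receptor α1 on at least one. That is a working rule without a head-to-head test, and it misses synapses lacking detectable α1. Since findings vary among labs, she should then score gephyrin separately in both housing groups to check her own shortfall. I recommend comparing the groups on the receptor-based count.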